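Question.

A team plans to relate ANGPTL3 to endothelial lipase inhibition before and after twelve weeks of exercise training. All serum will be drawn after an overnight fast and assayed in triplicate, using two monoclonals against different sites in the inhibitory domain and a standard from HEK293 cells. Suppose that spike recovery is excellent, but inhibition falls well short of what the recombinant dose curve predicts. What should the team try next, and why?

Model answer. Recent meals are the obvious worry, but every sample is taken fasting.

More telling is that a signal for the presence of a protein is being converted wholly into one functional form. If anything else produces that signal, the wanted form is overestimated, and controls without the extra contributor still look fine. Preparations of yeast respiratory complex I illustrate this: a second enzyme can consume the same substrate, making dead mutants seem active despite proper blanks.

The second contributor here is known to be monomer. Inhibition requires trimers, which dominate the recombinant standard, but most serum ANGPTL3 appears to be full-length monomer, inactive on the evidence of mutants. Both forms carry the two sites, and good recovery shows only that added trimer is detected. The team probably has less than half the inhibitor it supposes, and might wrongly dismiss native ANGPTL3 as weak.

It should rebuild the sandwich with a single N-terminal monoclonal serving as both capture and detection reagent, which demands at least two copies of the epitope. Selectivity should be tested on Superdex 200 fractions of serum, with separate wild-type and L124A monomer spikes. Wild type should enlarge the early trimer peak, and L124A the later peak in the total assay. The team should then relate inhibition to measured trimer at both visits, without reading total concentrations off the recombinant curve.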